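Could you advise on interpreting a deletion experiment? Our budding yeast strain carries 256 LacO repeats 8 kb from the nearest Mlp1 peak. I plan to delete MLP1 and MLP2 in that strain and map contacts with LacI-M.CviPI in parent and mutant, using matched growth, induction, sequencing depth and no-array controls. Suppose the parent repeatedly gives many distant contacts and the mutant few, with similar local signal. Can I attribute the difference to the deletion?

Yes. Array placement becomes a competing explanation when you compare viewpoints at different distances from a pore attachment. One within about 3 kb gives several-fold to over tenfold fewer distant contacts than one at about 6–9 kb, with local counts largely preserved. Your proposed result resembles that pattern, but both strains carry the same insertion, 8 kb from the wild-type peak. The array has not moved, so a change in its placement cannot account for the loss.

Run the comparison as designed. Call contacts against the corresponding no-array controls using the same criteria for both genotypes. Tabulate local contacts separately from those beyond 30 kb or on other chromosomes, and show both, since the retained local signal indicates that the enzyme still labels DNA in the mutant. Losing most distant contacts while largely keeping local ones is what this double deletion does at an offset viewpoint.

If your data come out that way, state that deleting MLP1 and MLP2 reduces the long-distance contacts of this position.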